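Can a standard dose be an overdose? When flowing droplets are hardened into gel beads by ultraviolet light, the amount of initiator powder that suits a flat film can give small, uneven beads. The powder is mostly surfactant, which probably turns orderly dripping into a jet. Far less still sets the gel.

Likewise, a heat-activated gene can start DNA replication across fruit fly salivary gland nuclei, but the customary 37 °C gives a later, more ragged start than 35 °C. The hotter cells probably recover unevenly from a halt in transcription. Through different mechanisms, two settings trusted elsewhere overshoot what the new job needs.

Exercise.

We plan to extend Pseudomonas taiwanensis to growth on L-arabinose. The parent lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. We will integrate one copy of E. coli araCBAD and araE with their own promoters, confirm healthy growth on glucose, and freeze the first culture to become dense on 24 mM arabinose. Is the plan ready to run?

Solution. The transporter's expression setting is inherited from another species, with nothing milder for comparison. A level that is comfortable in one system can lie beyond the optimum in another. Here the native araE promoter is the film recipe or the customary shock, and prompt growth is what stands to be lost. Glucose would hide the defect, and the first dense arabinose culture could be a mutant, frozen under the wrong genotype.

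The analogies cannot tell us how far to cut back. In this host the added transporter can go altogether: even single-copy araE can cause long, variable lags, probably through excessive expression, whereas araCBAD alone supports about 0.2 per hour.

Revise the plan to integrate only araC and araBAD, keeping their divergent promoter region. Because other laboratories' results are mixed, check an araE version alongside. Follow independent clones on both sugars for up to a week, record lag separately from rate, and bank sequence-verified clones that start promptly.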